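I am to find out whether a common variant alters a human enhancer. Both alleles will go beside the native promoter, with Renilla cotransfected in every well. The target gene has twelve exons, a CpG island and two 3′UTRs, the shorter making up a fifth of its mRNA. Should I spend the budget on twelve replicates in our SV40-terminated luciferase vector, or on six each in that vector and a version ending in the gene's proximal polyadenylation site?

Uneven transfection is the usual argument for more replicates, but Renilla already corrects for most of that.

What bothers me more is that the first option swaps a probably inefficient part of the gene for a nearly perfect one. When a step already succeeds almost every time, nothing that assists it can register, however often I repeat the measurement.

That step here is 3′ end cleavage. The scarce short isoform suggests a weak proximal site, whereas SV40 processes nearly every transcript. If the alleles differ in how well they promote cleavage, they will look identical, and I will dismiss a functional variant.

So I take the second option, because an enhancer can yield more mature mRNA through better cleavage with no extra transcription. I will replace the SV40 site completely with about 100 base pairs around the proximal site, and test each ending with no enhancer and with each allele, in equimolar amounts. An allelic difference with SV40 points to transcription. One seen only with the proximal site points to processing, which I would confirm by read-through qPCR. In cells edited to carry each allele, I will then measure the long isoform as well as total mRNA.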